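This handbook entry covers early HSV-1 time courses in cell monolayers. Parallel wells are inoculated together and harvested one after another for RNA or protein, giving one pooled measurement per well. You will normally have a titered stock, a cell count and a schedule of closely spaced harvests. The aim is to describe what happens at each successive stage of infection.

Each measurement sums cells that began viral expression at different moments. Much of this scatter appears to develop inside the nucleus, so controlling entry cannot remove it. Steps 3 and 4 matter most.

1. Inoculate at an MOI of about 20. Although 5 infects almost everything, more virus roughly halves the wait between first and median onset.
2. Leave for one hour at 4°C, rocking every 15 minutes, to allow attachment. Remove free virus with one cold PBS wash.
3. Bring cells rapidly to 39°C, marking time zero. This bunches onsets more closely than 37°C does. For small chambers, one volume of ice-cold medium guards against overheating, and four volumes at 42°C follow immediately. Test larger formats in a spare well.
4. Maintain 39°C, because cooling delays onset and makes runs inconsistent.
5. Harvest equally heated mocks in parallel, because host genes respond to temperature.
6. Compare the interquartile range of single-cell onset at 37°C and 39°C, including a native viral gene. Evidence mostly involves a heat-responsive reporter in Vero cells, and improved late gene synchrony is unproven.

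When the biology requires 37°C or low doses, use them and expect broader timing.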